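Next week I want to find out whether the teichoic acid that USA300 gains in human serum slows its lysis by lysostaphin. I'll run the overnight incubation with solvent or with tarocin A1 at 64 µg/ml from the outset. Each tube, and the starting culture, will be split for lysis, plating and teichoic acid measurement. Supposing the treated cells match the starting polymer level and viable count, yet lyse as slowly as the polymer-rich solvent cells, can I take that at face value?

What could make such a negative misleading? The drug could leave the polymer elevated, as 128 µg/ml targocil does in USA300 after 16 hours in serum. But I'm using tarocin A1 at a dose that prevents the rise completely, and in the outcome I'm imagining, my own extracts confirm the block in living cells. I would really be comparing cells with and without the extra polymer, so nothing needs redesigning. I'll run it as planned and read equally slow lysis as evidence that the added teichoic acid isn't required.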